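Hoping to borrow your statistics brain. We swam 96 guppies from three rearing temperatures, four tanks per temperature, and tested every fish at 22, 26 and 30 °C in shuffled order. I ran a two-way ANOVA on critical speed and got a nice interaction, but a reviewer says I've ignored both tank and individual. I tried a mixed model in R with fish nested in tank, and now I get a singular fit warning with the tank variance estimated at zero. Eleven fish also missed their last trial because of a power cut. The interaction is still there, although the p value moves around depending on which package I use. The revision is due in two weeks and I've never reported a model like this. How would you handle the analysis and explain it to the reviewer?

Keep the mixed model. The singular fit just means that tanks differ no more than expected from the variation among their fish, which is common with twelve tanks.

1. With both temperatures as factors and unique tank and fish IDs, fit lmer(ucrit ~ rearing * test + trial_order + length + (1|tank) + (1|fish)). Keep tank, because it is your unit of replication for rearing temperature.

2. Use Kenward-Roger F tests through lmerTest. Packages differ in their tests and degrees of freedom, which probably explains your shifting p value, and chi-squared tests tend to be optimistic in small samples.

3. Keep the eleven incomplete fish. The model uses their remaining trials, and a power cut is unrelated to swimming ability.

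4. Check the residuals, then refit once with complete fish only and once adding (1|tank:test), which lets tanks respond differently to test temperature. If that term has appreciable variance, report that version, since it tests your interaction against tank replication. If the result turns borderline, say so.

5. Use emmeans to compare rearing groups at each test temperature with Tukey adjustment. Report differences with 95% intervals, the interaction test and all variance components, and plot the tank means.

For the reviewer, you could write: "We agree and have reanalysed the data using a linear mixed model with random intercepts for tank and fish within tank. Tank variance was estimated at zero, giving a singular fit, but we retained the term to reflect the design. Eleven fish missed one trial because of a power failure, leaving 277 observations from 96 fish in 12 tanks. The interaction was tested using Kenward-Roger degrees of freedom (F = [value], df = [values], p = [value]). Sensitivity analyses and code are provided in the supplement."

Most of that can go straight into your methods, along with the package versions.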